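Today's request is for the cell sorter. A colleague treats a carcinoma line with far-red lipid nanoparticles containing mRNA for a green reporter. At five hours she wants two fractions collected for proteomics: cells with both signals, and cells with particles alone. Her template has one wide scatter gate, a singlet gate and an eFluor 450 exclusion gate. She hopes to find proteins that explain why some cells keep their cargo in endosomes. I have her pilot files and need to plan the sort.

The natural first move is to load her template and collect the two quadrants. That could fill the particles-only tube with dying cells, and she would read their proteome as a signature of endosomal trapping. A sorter inherits the same gating errors as an analyser.

Lipid nanoparticles can injure cells within hours, leaving uptake nearly normal, expression almost absent and forward scatter reduced. Roughly half of such cells may pass an eFluor 450 gate, although propidium iodide (PI) and Annexin V mark virtually all of them. That shortfall is established only for HeLa at a 1:2,500 dilution, so her line needs its own check.

First, I'll overlay treated and untreated singlets, with debris excluded, and look for a second cloud at lower forward scatter and similar side scatter. Each cloud gets a gate. I'll project her particles-only quadrant onto that plot to see what we would really collect.

Second, I'll run unfixed treated cells stained with PI at 5 µg/mL and titrated Annexin V in binding buffer containing calcium. They need 15–30 minutes at room temperature away from light, then dilution in that buffer and no wash. Should the sorter lack clean channels, I'll use sister wells given unlabelled particles with non-fluorescent cargo. Heat-killed cells cannot substitute for these.

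Third, I'll estimate contamination. With d as the damaged fraction of singlets and e as the fraction her dye rejects, (d − e)/(1 − e) of her live gate is damaged. The particles-only tube would be worse, because those cells concentrate there.

Both sorted fractions must come from the stain-negative main cloud. I'll report the low-scatter, stain-positive cells as damaged, and record counts, frequency, uptake and expression for each cloud. A new dose or harvest time means checking again. Her template is adequate if scatter is unchanged and the stains match.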